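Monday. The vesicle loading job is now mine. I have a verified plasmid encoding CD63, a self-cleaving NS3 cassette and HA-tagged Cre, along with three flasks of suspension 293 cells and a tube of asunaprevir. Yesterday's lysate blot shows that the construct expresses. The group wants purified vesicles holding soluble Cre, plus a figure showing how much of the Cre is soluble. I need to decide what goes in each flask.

My instinct is to block NS3 until sorting is done, then wash and warm. That would leave me with tethered Cre, because cleavage effectively stops by isolation, and 72 hours at 22 or 37°C adds nothing appreciable. Left alone, the protease is apparently slow enough for some fusion to get aboard before cutting.

So the production flask gets no asunaprevir. A small second culture gets 3 µM to mark intact fusion, and a third expresses unanchored Cre to measure passive loading. After 48 hours in serum-free medium at 37°C, I'll do differential spins, iodixanol flotation and a PBS wash, all at 4°C.

I'll probe cells and vesicles for Cre, looking for the free protein and a fusion about 60 kDa heavier. The figure will show free/(free + fusion) beside free signal per particle, since early cutting could give a fine ratio with little cargo. Free Cre should survive proteinase K unless I add detergent. The evidence supplies no pass mark, so I'll judge the batch against my own controls.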